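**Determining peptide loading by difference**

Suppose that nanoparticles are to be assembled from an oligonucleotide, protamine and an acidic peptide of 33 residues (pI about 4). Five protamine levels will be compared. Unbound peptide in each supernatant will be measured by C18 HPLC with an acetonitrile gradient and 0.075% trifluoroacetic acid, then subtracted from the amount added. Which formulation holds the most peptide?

Place blanks after concentrated injections. Such a peptide reportedly carries into the next run, most evidently when protamine is scarce, as it is in plain standards. Peptide inherited by a supernatant lowers its calculated loading. Raising the final acetonitrile from 66.5% to 98% reportedly fails to cure this.

Test the system before exposing it to protamine, which may coat it. Run a clean blank, the highest standard, water and then 75 µg/mL protamine. When both blanks are clean, repeat with the standard containing 75 µg/mL protamine. This addition is a practical option, with no demonstrated advantage over other remedies.

To prepare samples, centrifuge twice for 2 hours at 20,817 g and 4 °C, transferring the supernatant between spins. Spike only after separation, and watch for haze, because protamine forms particles with free oligonucleotide.

Spiking is justified if it makes evident carry-over negligible or enlarges the standard's peak area, with clear mixtures and resolved peaks. Without that benefit, try needle washes and repeat blanks until clean. With it, spike all standards and all five supernatants, confirm recovery in one, and rank the formulations.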